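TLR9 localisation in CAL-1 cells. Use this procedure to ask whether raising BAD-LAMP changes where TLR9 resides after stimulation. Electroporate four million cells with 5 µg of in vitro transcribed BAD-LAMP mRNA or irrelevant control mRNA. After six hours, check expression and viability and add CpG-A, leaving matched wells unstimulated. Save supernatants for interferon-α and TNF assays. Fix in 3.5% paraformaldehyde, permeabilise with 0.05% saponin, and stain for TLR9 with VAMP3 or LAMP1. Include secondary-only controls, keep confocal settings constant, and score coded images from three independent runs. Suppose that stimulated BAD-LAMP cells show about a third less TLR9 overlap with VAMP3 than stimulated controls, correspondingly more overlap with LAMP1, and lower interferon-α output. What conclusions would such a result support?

Let's start with amounts. Five micrograms of a roughly one-kilobase mRNA is about two million copies per cell. If only 0.1 to 1% becomes available for translation, we still have thousands of copies, so substantial overexpression is plausible.

Next we compare clocks. Translation starts within about an hour and membrane protein export takes roughly another hour or two, so six hours is enough. CpG uptake and sorting take minutes to hours, while expression typically lasts around a day. We are unlikely to run out of BAD-LAMP during sorting, and we check its expression before stimulating. Any sensing of the transcribed RNA should be largely shared with a similarly prepared control.

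Could excess protein saturate sorting adaptors or remodel the endosomes? Irrelevant mRNA does not exclude that. But to explain our result geometrically, we would need roughly a third of the VAMP3 compartment to disappear while the LAMP1 compartment expanded. That is a large change for a brief pulse of expression, and it should be visible in the images we already have, including the unstimulated wells. Preserved TNF output would further argue against general failure.

With those compartments looking normal, we can conclude that raising BAD-LAMP shifts TLR9 from VAMP3-positive towards LAMP1-positive endosomes after CpG-A and lowers interferon-α output. This supports BAD-LAMP promoting TLR9 exit from the interferon-signalling compartment. It does not establish direct binding, that relocation causes the interferon fall, or that endogenous BAD-LAMP is required, which a knockdown would test.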